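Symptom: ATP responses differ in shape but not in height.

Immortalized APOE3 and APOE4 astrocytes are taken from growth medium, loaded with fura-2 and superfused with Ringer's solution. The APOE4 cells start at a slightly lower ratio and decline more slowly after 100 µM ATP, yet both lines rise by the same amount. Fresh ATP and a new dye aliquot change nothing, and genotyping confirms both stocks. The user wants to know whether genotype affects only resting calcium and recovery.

Likely cause: This pattern develops when the cells sit in a serum-free bath. Within 2-5 minutes, calcium entry and store release increase in APOE3 cells, closing what would be a roughly two- to threefold gap in peak height. The lower baseline and slower decay of APOE4 cells survive, making the assay appear sound.

Remedy: Record in DMEM or Krebs-HEPES supplemented with 10% FBS, at pH 7.4 and 37°C. Use it for two or three washes after loading, a 20-30 minute rest, the superfusion and the ATP solution. Faster handling, B27 and lipoprotein-deficient serum will not solve the problem.

Confirmation: Compare coverslips kept in serum, deprived for five minutes, or deprived and then returned for five minutes. Only APOE3 peaks should rise and fall back. Measure the increase in background-subtracted F340/F380 over at least three passages, test the genotype-by-medium interaction, and check a second serum lot. If heights remain equal, check for dye saturation.

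Limits: The effect is documented in only one immortalized pair, and the role of lipoproteins is inferred from depletion alone.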